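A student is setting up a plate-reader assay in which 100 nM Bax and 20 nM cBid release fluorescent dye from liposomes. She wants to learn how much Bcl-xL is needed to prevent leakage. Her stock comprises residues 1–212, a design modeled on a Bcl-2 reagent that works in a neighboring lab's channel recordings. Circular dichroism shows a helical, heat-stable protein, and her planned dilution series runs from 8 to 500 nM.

Question 1. Would a flat titration show that Bcl-xL cannot restrain Bax?

It would not. Her protein is missing the tail that anchors it in membranes. Complete Bcl-xL works at tens of nanomolar, whereas the shortened form may need several micromolar, far beyond her series. She should try 5–10 µM before calling even the fragment inactive.

Question 2. Why do the Bcl-2 precedent and the spectrum offer so little reassurance?

Tolerance of a deletion belongs to a particular protein in a particular assay. Even on one target, IP3R1, the limited evidence suggests that purified Bcl-2 can spare its anchor while Bcl-xL cannot. The spectrum reports folding, and the core folds well without a tail.

Question 3. What should she do to get a meaningful potency?

She should produce residues 1–233 and verify the tail by intact mass or isoelectric focusing, since bacterial clipping escapes routine gels. She should then titrate both forms on one plate, normalize to release without Bcl-xL, and report the concentration of complete protein that halves release.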